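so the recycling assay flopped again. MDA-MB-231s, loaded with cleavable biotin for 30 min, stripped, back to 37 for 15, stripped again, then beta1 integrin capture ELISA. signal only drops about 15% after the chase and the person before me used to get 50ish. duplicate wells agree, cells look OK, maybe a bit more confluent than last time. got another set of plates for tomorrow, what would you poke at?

I'd poke at confluence first, since it's the thing you know changed and crowding can alter integrin trafficking. Use plates at about 60 to 70%, reseeding today if necessary.

Next is a weak second strip, which leaves recycled integrin looking internal. Make the MesNa or glutathione just before each strip and check the pH after dissolving it, aiming for about 8.6 with MesNa. Include a labeled plate kept cold and stripped once alongside the second strip. It should lose at least 95% of its signal.

Slow rewarming could also eat much of your chase, so use prewarmed medium with serum and a warm metal block.

If plates allow, chase for 0, 15 and 30 minutes. Run a twofold lysate dilution series too, because a saturated ELISA can hide a real drop.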